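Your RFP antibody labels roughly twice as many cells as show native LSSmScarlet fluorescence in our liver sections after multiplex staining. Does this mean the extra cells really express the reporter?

Not by itself, although many of them probably do. Antibody staining is more sensitive than native fluorescence and also detects protein that is immature or has been damaged during processing, so a twofold gap is plausible. Liver also readily produces false positives, so check before counting them.

I would consider these explanations, in order:

1. The cells express the reporter, but their native signal is weak or was lost. Peroxide quenching, heat retrieval, antibody stripping and alcohols can all reduce it. If your multiplex uses HRP or tyramide, look for a peroxidase block, since even 0.3% peroxide for 15 minutes can quench LSSmScarlet, and dim cells drop out of the count first. Photograph a fresh section before staining and revisit the same cells afterwards. If they have gone dark, collect native images first in future. Also check that you are exciting near 470 nm and collecting around 600 nm, since standard RFP settings excite LSSmScarlet poorly.

2. The detection is nonspecific. Kupffer cells and sinusoids bind antibodies, and liver is rich in endogenous peroxidase, biotin and immunoglobulin. Signal without the primary points to the detection reagents or autofluorescence. Use cross-adsorbed secondaries, block whichever activity your method depends on (taking native images before any peroxide), and titrate the primary.

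3. Signal is coming from another marker. Bleed-through or incomplete stripping between rounds is likely if the extra cells match another channel. Stain for RFP alone, and if they disappear, change the fluorophores or staining order.

4. You are seeing autofluorescence. This is usually granular, appears in several channels and is present in unstained tissue. Moving the antibody to far red usually helps.

The most useful single control is reporter-negative liver taken through the whole multiplex protocol and imaged identically. Run it alongside a no-primary section and an RFP-only section, and use it to set your threshold. If the controls are clean and the extra cells persist with RFP alone, I would count them, reporting them as RFP-immunoreactive.

If doubt remains, use RNA in situ hybridisation for the reporter. That is especially worthwhile if the extra cells are macrophages, which can contain protein they have engulfed without expressing it.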